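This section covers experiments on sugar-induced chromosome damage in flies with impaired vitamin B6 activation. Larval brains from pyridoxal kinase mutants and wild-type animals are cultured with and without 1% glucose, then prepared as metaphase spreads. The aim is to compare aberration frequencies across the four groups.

The usual choice is colchicine alone, but roughly 40% of mitotic cells in glucose-treated mutants keep their spindles through it.

1. Include 1.7 mM tyrosine in all groups throughout the four-hour incubation, because it approximately halves this resistance.
2. Add 10 µM colchicine for the final 90 minutes to collect metaphases.
3. Reserve pyridoxal phosphate for rescue controls, because it improves arrest but suppresses breakage.
4. Stain spare brains for tubulin, since some spindles persist.
5. Also score glucose-treated mutants without tyrosine, because evidence that it leaves breakage unchanged is limited.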